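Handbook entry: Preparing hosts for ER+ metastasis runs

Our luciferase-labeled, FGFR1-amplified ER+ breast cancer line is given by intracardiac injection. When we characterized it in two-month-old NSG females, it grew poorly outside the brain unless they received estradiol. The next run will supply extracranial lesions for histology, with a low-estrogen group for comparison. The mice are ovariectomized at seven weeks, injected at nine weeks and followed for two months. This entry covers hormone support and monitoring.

Give estradiol to the tissue-producing group, and plan from our existing growth rates.

1. Confirm ages on the cage cards. Mice older than a year can support widespread ER+ metastases without estradiol, even after ovariectomy. These mice finish at about four months old, so our characterization applies.
2. Start estradiol by injection day, because this line needs it for reliable extracranial growth in young hosts.
3. Expect little extracranial tissue from the comparison group, for the same reason.
4. Keep routine imaging and humane endpoints for both groups, since unsupplemented animals can still develop brain lesions.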